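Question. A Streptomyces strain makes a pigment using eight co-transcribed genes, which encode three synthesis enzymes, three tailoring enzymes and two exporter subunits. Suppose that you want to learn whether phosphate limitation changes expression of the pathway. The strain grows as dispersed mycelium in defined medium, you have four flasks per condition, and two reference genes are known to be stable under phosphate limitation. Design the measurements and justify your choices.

Model answer. The customary concern is that starvation will shift the reference genes, but their stability under this treatment is given.

The harder issue is that "expression of the pathway" treats eight quantities as one. Things made together need not remain in fixed proportion. Internal promoters, premature termination or uneven RNA breakdown could each let stress alter one part of an operon more than another.

Here, an exporter transcript might rise while the synthesis transcripts fall, so an exporter assay would suggest induction of a pathway whose core is being turned down. An unresponsive gene would suggest that phosphate is irrelevant. Such splits can occur in cyanobacteria deprived of nitrogen. In this Streptomyces they are only a suspicion, and their direction cannot be predicted.

Since co-transcription does not qualify any gene to represent the rest, I would place an amplicon in all eight and check their efficiencies. I would sample limited and control flasks at the same time each day, through the onset of limitation and after restoring phosphate, measuring growth and pigment per unit biomass alongside the RNA.

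For each gene, ΔCq is its Cq minus the mean reference Cq. With near-perfect efficiency, log2 fold change is control ΔCq minus treated ΔCq. I would plot these separately, with confidence intervals, because averaging could cancel opposing responses. I would claim a pathway-wide response only if the genes agree, and no effect only if all eight intervals exclude a meaningful change.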